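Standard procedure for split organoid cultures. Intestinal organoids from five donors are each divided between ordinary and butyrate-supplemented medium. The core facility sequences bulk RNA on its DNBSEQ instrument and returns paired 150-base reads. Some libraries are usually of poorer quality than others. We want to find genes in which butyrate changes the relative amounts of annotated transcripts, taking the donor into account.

The usual shortcut is to export one transcript table for every testing package, yet no single table suits them all. Raw estimates carry extra variance from reads compatible with several isoforms, and the correction that helps some models harms another.

1. Quantify with Salmon, requesting Gibbs or bootstrap resamples, since these measure assignment uncertainty.
2. Load edgeR 4.6 and limma 3.64 or later to get the rewritten `diffSplice`. Do not use `diffSpliceDGE`.
3. Import with `catch <- catchSalmon(paths)` and calculate `catch$counts / catch$annotation$Overdispersion`. This restores roughly negative binomial behavior. Keep both matrices.
4. Assign the inputs carefully. Divided counts go to edgeR, limma and DEXSeq, with DEXSeq used only for genes. Raw estimates go to satuRn, because division lets more false discoveries into its top ranks. Leave out DRIMSeq, which overcalls with either.
5. Create a DGEList from the divided counts with gene identifiers. Only then run `filterByExpr` and `normLibSizes`. Looser filtering can add hits, but they are less dependable.
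6. Fit `~ donor + medium` using `glmQLFit`. If poor libraries need sample weights, or donor must be a random block, use `voomLmFit`, accepting slightly liberal transcript tests.
7. Call `diffSplice` with the gene identifiers and, in edgeR, the medium coefficient. It compares each transcript's log-fold-change with those of the gene's other transcripts. Make this the primary result. With five donors, satuRn will probably report very little, whereas edgeR's test is much more sensitive and normally keeps its error rate.
8. Rank with `topSplice`. Use t-tests for transcripts, Simes P-values for genes with one standout isoform, and F-tests where several change.
9. Validate locally, because the evidence comes from simple two-group simulations and reports from other groups are mixed. After division, ambiguous transcripts should settle onto the trend of biological coefficient of variation against abundance, and prior degrees of freedom should increase. Histograms of t-test and F-test P-values should show only one peak, near zero.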